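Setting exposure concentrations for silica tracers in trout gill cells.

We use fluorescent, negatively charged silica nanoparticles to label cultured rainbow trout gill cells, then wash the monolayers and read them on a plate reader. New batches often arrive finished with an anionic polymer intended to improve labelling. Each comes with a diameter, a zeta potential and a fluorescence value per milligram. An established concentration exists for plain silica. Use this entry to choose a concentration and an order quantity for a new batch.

The essential control is plain silica on the same plate. A coating can remove the binding that a particle already has, even when the specification sheets look alike.

1. Identify the polymer and its attachment, because both affect the outcome. On liposomes, dense end-grafted poly(L-glutamate) can reduce association to about a tenth, while the same polymer adsorbed over poly(L-arginine) can increase it about tenfold. Anchoring can also help, as with hyaluronan in CD44-rich liver cancer cells. The tenfold values derive from one ovarian cancer line and should not be assumed for silica or fish cells.

2. Obtain the chain length and grafting density. Long, crowded chains probably form a water-rich brush that limits cell contact. They can do so even with attachment points several nanometres apart.

3. Expose cells to plain silica at the established concentration and to the new batch at 1, 3, 10 and 20 times that concentration. Include untreated cells and cell-free wells. This spread allows a large loss to be measured and reveals any plateau.

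4. Subtract the untreated reading, then divide by brightness and concentration. Otherwise, autofluorescence will disguise part of a loss, and a dim batch will resemble a poor binder.

5. Divide the coated value by the plain value to obtain r. Use only points where net signal is proportional to concentration, diluting further if needed. This ratio includes particles on the cell surface as well as those inside.

6. Multiply the established concentration by 1/r for a first estimate, then interpolate the working value from the curve. The calculation holds only below saturation.

7. Check viability and the washed cell-free wells at that concentration, since extra particles can injure cells or remain on the plastic.

8. Place the full order only after these checks. If the signal stops rising below the required level, use plain silica or evaluate a layered coating, because more material will not help.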